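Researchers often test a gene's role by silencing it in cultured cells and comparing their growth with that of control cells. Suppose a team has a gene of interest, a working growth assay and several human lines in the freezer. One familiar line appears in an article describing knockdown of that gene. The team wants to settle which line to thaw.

Question 1. Is the article enough to settle the choice?

No, because a nearly silent gene can pass routine validation. Relative qPCR scales any control signal to one, and antibodies can cross-react. Silencing such a gene usually yields no effect or an off-target one.

Question 2. What evidence should guide the team?

They should gather untreated controls for each line from several RNA-seq studies conducted for other purposes. The gene's parts per million equal 1,000,000 × its value / the protein-coding total. Repeated values below roughly one, in samples where TBP and similar modest genes are readily detected, suggest that it is unexpressed. Such agreement deserves more weight than the article.

Question 3. What must be true before knockdown begins?

Their own cells must clearly express the gene under assay conditions, judged by controlled, intron-spanning qPCR and a validated antibody. This evidence overrides public data. A Ct around 35, or at least five cycles after TBP, is a rough warning. Without clear expression, they should use another line.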